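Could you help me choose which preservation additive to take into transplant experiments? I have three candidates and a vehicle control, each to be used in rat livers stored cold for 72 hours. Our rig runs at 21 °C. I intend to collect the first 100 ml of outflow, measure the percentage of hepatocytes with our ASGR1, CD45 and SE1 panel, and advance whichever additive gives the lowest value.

Change the sample before you choose a winner. Severely injured livers release intact hepatocytes late, so their first outflow can read several times lower than that of moderately injured livers. An additive that reduced severe injury to moderate could raise your number, and you would discard it.

Divert that first 100 ml, then recirculate about 400 ml for three hours under fixed pressure limits. Collect the mixed perfusate before any fresh flush. Within an hour, spin at 200 g and stain. Among whole nucleated cells, calculate the percentage that are ASGR1-positive and negative for CD45 and SE1. Record absolute counts as well, since an additive could change the denominator by altering leukocyte release.

Include fresh and 24-hour controls, and confirm that they and the 72-hour vehicle group fall in the expected order, because support for this readout is still limited. Advance the additive whose group has a lower recirculated share together with lower aspartate aminotransferase, more bile and higher oxygen uptake. Treat small differences cautiously. Only your transplants can establish graft survival.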